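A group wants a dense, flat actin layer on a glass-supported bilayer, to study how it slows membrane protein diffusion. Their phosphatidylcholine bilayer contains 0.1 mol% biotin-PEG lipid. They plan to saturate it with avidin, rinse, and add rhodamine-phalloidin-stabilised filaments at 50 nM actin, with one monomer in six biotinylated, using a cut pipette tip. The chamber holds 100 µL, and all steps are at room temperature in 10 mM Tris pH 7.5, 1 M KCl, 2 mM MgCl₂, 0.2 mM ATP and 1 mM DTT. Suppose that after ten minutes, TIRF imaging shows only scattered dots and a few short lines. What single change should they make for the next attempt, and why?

TIRF illuminates only the first hundred nanometres or so above the glass. Dots and short lines could therefore be fragments, but they could also be long filaments caught at one spot, with the rest waving out of view. Phalloidin should prevent much depolymerisation at 50 nM, and the cut tip limits shear, so I lean towards poor attachment.

Are there enough anchors? At 0.1 mol%, I estimate about 1,400 biotin lipids per square micrometre, putting mobile avidins a few tens of nanometres apart. Each micrometre of filament carries roughly sixty biotins. Neither partner looks scarce, and rinsing should have removed the free avidin that could block the filaments.

The chamber holds five picomoles of actin, enough to cover its floor densely. Ten minutes is short for slowly diffusing filaments, but slow delivery alone should give fewer full-length lines, rather than mostly dots.

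That leaves the buffer, which has about twenty times the KCl of an ordinary actin buffer. Biotin binds avidin well in high salt, so existing links should hold. Forming them is another matter. At pH 7.5, avidin is positive and actin is negative, and their attraction should help hold a filament near the surface while successive biotins engage. At 1 M KCl, the screening length is only about 0.3 nanometres, largely removing that help, and phosphatidylcholine offers little adhesion of its own. I would expect inefficient capture and loosely tethered filaments. More biotin lipid might compensate, but the extra avidin would itself crowd the membrane and confound the diffusion comparison.

I would lower the KCl to 50 mM for the attachment and imaging steps, keeping everything else the same, so that avidin can draw filaments flat along their length. As one check, they should focus above the bilayer in epifluorescence to see whether any remaining dots have dangling tails. I'm moderately confident this will improve coverage, though the electrostatic explanation remains an inference.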